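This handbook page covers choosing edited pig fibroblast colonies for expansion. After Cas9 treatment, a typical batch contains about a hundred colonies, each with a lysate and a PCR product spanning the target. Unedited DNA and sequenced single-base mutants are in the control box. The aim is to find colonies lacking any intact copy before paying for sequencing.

1. Reamplify control products with a wild-type primer ending at the PAM. Small indels may amplify at 1.5 mM MgCl₂, disguising knockouts.
2. Test hotter annealing at 16–30 cycles. Success varies by lab, so check your own controls.
3. In parallel, titrate 0.75–1.5 mM MgCl₂ at constant dNTPs. Use 0.05 mM steps around 0.8–1.0, because the window rejecting indels through 40–45 cycles is narrow.
4. Require blank mutants and three positive wild-type repeats. Check detection near 1% wild type to catch mixed colonies.
5. Screen, then sequence blank colonies, since edits may be in frame.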